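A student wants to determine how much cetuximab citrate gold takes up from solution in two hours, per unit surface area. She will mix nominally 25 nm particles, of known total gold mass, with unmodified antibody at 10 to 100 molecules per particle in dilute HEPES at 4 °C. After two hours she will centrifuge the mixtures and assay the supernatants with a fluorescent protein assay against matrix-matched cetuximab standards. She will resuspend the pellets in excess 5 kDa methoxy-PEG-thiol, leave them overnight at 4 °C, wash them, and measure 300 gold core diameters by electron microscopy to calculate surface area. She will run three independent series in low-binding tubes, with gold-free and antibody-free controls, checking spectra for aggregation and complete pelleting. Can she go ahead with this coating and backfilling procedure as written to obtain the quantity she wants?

The quantity she wants is a ratio, with antibody lost from solution on top and gold surface area underneath. A step can mislead her only if it distorts one of these.

The overnight backfill looks the most suspicious. Thiols bind gold strongly, and excess PEG-thiol may displace some antibody that is merely adsorbed, although results on this differ between laboratories. That would matter if she wanted the loading on the finished particles. However, she removes the supernatant before adding PEG, so her record of the two-hour uptake is already in another tube. The pellet only has to supply core diameters, and cold PEG treatment should not appreciably change those. Losing some particles during washing is also tolerable, because the total gold mass comes from what she originally added.

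Next, does antibody missing from the supernatant really represent antibody on gold? It could have stuck to the plastic or sedimented by itself, but the low-binding tubes limit the first loss and the gold-free controls reveal both. Gold left in suspension could carry antibody into the assay or quench its fluorescence, but she checks pelleting and has an antibody-free blank. Partly coated particles could clump and hide surface, which her spectra should reveal. Using cetuximab standards in the same matrix also removes the error that comes from different proteins giving different signals.

We can check that the depletion should be measurable. A 25 nm sphere has about 2,000 square nanometres of surface, enough for a few tens of antibodies, depending on their orientation. Offering 10 to 100 per particle should therefore remove a substantial fraction and probably span the approach to saturation. The highest ratio is likely to be the least precise, and three independent series will show by how much.

Finally, the area does not depend on the nominal size being right. For roughly spherical particles, she can divide the summed surface area of her 300 cores by their summed volume, then multiply by the total gold volume obtained from mass and density. That accounts for the spread of sizes as well.

We can be confident that this design measures two-hour uptake per unit area under her conditions. She can go ahead as written.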